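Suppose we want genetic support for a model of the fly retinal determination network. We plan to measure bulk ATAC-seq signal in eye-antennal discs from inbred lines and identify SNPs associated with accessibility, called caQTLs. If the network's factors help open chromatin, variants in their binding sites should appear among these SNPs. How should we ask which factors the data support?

A SNP can disrupt only a site that is present, so the background rate of motif change depends on the surrounding sequence. Bulk peaks come from several cell populations, each with its own motif content. A pooled comparison therefore describes the mixture, and in this disc it misses motifs, including those of known eye regulators, that comparisons within each population's regions recover.

We consequently need region sets, which bulk data cannot supply. Take them from a separate single-cell ATAC atlas, binarizing cisTopic topics at 0.985. Since background depends on the set, both caQTLs and controls must lie inside it. Sample 40,000 unassociated SNPs (FDR above 0.95) across sets as the control pool.

Within a set, let a of n caQTLs and b of m controls shift a motif's Cluster-Buster score by more than 3 either way. The odds ratio is a(m − b)/[b(n − a)], assessed by Fisher's exact test.

Every motif and set pairing is another chance to pass, so correct across them all and group related motifs. We will report pooled and within-set results, entering the extra factors in our model as candidates for perturbation.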